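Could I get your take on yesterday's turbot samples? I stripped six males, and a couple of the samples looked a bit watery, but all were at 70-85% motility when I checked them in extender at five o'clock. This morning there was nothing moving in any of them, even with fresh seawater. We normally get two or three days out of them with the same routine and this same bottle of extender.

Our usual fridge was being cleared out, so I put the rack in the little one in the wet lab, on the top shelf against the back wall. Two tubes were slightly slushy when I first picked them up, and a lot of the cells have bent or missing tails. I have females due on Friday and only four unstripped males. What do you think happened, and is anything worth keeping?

They almost certainly froze. The back wall of a small fridge can drop below zero, and slush, broken tails and the loss of all six together fit ice damage. The tubes that looked liquid may have thawed already. Watery milt suggests some urine, but that wouldn't explain losing everything.

I doubt anything is worth keeping. Recheck each tube in seawater and discard it if nothing moves. For Friday:

1. Save the four unstripped males until you have eggs in hand. Dry the vent, clear the urine, and check each sample's motility before use.
2. Rest yesterday's six and try them again on Friday, as several may give a small but usable amount.
3. Keep milt at 2 to 4°C in shallow layers, in your usual fridge or a cool box with a towel between the tubes and melting ice.
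4. Leave a min/max probe overnight in a tube of water where the rack stood. A subzero reading would confirm the cause. If it stays above zero, still avoid that fridge, and test a little fresh milt in old and new extender before diluting the rest.

Four good males should cover the fertilisations. If milt is short, add it directly to the eggs and keep the activating seawater volume small. If you need more sires, ask another hatchery now about chilled milt.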